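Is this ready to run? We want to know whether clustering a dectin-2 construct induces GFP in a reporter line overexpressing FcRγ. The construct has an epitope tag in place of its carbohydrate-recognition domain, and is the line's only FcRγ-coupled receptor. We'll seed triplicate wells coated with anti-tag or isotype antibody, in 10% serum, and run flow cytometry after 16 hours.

With a sensitized receptor, I first ask whether its surroundings already provide the stimulus, since that raises the control and shrinks the effect of anything added. A nitric oxide donor barely affects certain neurons in intact snail ganglia, probably because the tissue's own output saturates the response.

With intact dectin-2, extra FcRγ probably exposes recognition of the culture's glycans, so supposedly resting cells glow. But that needs a sugar-binding site. Your construct has none, and no other receptor feeds into the adaptor, so glycans on cells or in serum have no such route to GFP. A competing sugar would have nothing to block.

Go ahead as written. Coat both antibodies at the same concentration, seed equal cell numbers, and measure induction against the isotype wells.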